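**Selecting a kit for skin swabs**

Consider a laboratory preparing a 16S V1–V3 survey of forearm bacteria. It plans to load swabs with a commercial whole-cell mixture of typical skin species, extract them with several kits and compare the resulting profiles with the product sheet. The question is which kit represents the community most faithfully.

Relevant species do not guarantee a dependable benchmark. In V4 sequencing, some stock of ATCC's 20-strain MSA2002 shows greatly inflated *Bacillus* with methods that profile another mock fairly well. A skin mixture may have no such quirk, but testing it alone would make any quirk look like kit failure.

The laboratory should add a different manufacturer's whole-cell mock and extract both twice per kit. Where all kits severely misrepresent one mixture in the same way, it reports this and makes a tentative selection on the other. Otherwise, it selects on both.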